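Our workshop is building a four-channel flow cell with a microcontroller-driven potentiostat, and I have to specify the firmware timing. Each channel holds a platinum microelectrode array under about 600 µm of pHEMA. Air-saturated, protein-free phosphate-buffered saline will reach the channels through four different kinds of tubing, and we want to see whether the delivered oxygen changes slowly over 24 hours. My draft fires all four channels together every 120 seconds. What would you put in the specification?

Make the default period 3,600 seconds. The electronics and housing are new, but the sensing element is still platinum under thick pHEMA. In air-saturated buffer, pulsing it every 120 seconds raises its signal by around two thirds within a day. All four channels would climb, suggesting that the shared supply was gaining oxygen. The sensors also seem to agree less well after frequent pulsing, on limited evidence, and you could mistake that for a tubing effect.

An hourly cycle gives about one twentieth of the drift. Little detail is lost, because a full response takes these sensors over half an hour anyway.

Have the firmware step to −0.5 V against Ag/AgCl for 20 seconds, store the mean current from seconds 15 to 20, and rest the electrode until the next cycle. Label the output so that users know more negative means more signal.

In the operating instructions, require at least a day's soak in the saline, plus air-saturated readings before and after to show net drift. Then run the tubing comparison with all four channels on the hourly cycle.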